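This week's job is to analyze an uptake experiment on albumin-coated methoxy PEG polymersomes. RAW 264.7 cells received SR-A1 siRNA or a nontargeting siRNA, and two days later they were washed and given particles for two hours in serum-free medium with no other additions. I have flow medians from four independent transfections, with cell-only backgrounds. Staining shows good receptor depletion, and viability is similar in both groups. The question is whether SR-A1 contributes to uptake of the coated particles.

The key step is to compare depleted cells with their nontargeting control within each transfection. I'll subtract the matching backgrounds, divide the knockdown median by the control median, and run a paired test on the log values.

Given these cells and particles, I did consider whether the baseline might have shifted upward. That concern arises when saturating fucoidan is the blocker, because it can increase uptake of bare polymersomes and so disguise inhibition of coated ones. Its effect then has to be measured on both. Here the receptor was lowered by siRNA and the cells never met fucoidan. There is no such enhancement to account for, and the nontargeting control already covers transfection.

The ordinary analysis therefore stands. I'll report the geometric mean ratio with its confidence interval, next to the staining and viability data. A ratio reliably below one supports a contribution from SR-A1. A ratio near one means that no contribution was detected at this level of depletion.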